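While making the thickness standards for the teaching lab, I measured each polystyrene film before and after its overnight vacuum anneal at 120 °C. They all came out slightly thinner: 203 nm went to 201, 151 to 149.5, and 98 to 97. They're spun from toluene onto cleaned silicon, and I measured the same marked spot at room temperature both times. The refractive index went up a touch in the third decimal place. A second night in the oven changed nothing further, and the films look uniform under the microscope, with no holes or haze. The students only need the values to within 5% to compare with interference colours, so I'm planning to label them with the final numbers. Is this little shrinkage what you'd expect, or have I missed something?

Yes, that's what you'd expect, and nothing you describe suggests you've missed anything. Freshly spun polystyrene holds a little toluene, and its chains are frozen in a loosely packed state. At 120 °C, about 20 °C above the glass transition, the solvent escapes and the film relaxes and densifies. A loss of about 1% is typical.

Your measurements fit that well. All three films shrank by the same fraction, the index rose slightly as it should for a denser film, and the second night changed nothing, so the anneal was complete.

Go ahead and label them 201, 149.5 and 97 nm, or round the middle one to 150 nm. The change is well inside your 5% tolerance, and the thicknesses should hold for years at room temperature if the films are kept covered and out of sunlight.

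For the class, have the students look from nearly straight above under white light, since the colours shift with angle. If they use a colour chart made for silicon dioxide, they should multiply its thicknesses by about 0.92 to allow for polystyrene's higher index. Otherwise they'll read about 9% high.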